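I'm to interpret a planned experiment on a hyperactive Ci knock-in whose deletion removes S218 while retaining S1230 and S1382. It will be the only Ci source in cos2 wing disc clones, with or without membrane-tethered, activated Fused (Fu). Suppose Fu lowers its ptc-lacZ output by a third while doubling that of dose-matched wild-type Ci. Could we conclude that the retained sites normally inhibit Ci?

That argument assigns a normal function to whatever remains of a protein, using its behaviour in abnormal cells. With one piece missing from the protein and another from its surroundings, the result may belong only to the combination. A well-behaved wild-type control can't exclude that.

Here the missing pieces are a Fu site and Cos2. The control would tell me that the kinase works in these clones. It wouldn't tell me what S1230 and S1382 ordinarily do, and I could end up labelling activating sites as inhibitory.

In fact, I should expect this result from what was deleted. Without Cos2, Fu strongly stimulates Ci with its sites intact, but fails to stimulate, and often inhibits, variants missing a cluster. Even hyperactive deletions that respond strongly with Cos2 do this. The evidence is narrow and the cause isn't established, so I can't pin the fall on the retained sites.

I would report only that activated Fu lowers this variant's output in the absence of Cos2. To go further, I'll compare smo and smo cos2 clones, each with and without activated Fu, and stain full-length Ci for changes in abundance. For normal signalling, I'll compare the anterior-posterior border with and without Fu kinase activity. Any claim about individual sites will need point mutants.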